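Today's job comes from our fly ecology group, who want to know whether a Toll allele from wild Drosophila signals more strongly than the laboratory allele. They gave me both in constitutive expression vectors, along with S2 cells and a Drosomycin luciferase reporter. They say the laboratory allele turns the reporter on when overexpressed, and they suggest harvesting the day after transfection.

If both alleles are active, a full day could let the weaker one catch up, erasing even a threefold gap. Toll signals through several intermediates, but indirect responses can saturate too. I will harvest at about 9 hours and also try a 24-hour series, doubling Toll plasmid from about 6 ng with reporter and total DNA fixed. I will compare fold inductions over matched empty vector only where both are above baseline and rising. That timing rests on limited mammalian evidence, so I must confirm the window in fly cells.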